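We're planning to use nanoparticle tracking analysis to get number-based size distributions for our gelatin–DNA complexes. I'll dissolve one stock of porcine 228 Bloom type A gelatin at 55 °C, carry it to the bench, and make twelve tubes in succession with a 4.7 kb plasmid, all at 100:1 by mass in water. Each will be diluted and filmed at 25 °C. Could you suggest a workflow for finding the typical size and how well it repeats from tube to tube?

Let the stock cool before you make the first tube. Your gelatin and plasmid form particles more than twice as big, with a much broader spread, when they meet at 55 °C instead of 37 °C or room temperature. That is a difference in the particles themselves, so tracking them individually does not get around it. As planned, your early tubes would receive hot gelatin and your later ones cooler gelatin, and you could mistake the resulting drift for poor repeatability.

After dissolving the gelatin, stand it in a 37 °C bath until the solution reaches bath temperature, and keep it there throughout the session. Hold the plasmid in the same bath. For each tube, combine the two at 100:1 and vortex at maximum speed for 1 minute. Heating and cooling cycles are for stabilizing particles that have already formed, so you need none for this measurement.

Give all twelve tubes the same time at 25 °C, dilute them identically in water, and report the size distribution and between-tube variation for particles mixed at 37 °C.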